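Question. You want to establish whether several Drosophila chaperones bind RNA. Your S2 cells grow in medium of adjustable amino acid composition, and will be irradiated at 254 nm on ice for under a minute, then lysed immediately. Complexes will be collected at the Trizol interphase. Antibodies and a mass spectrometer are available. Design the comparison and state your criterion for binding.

Model answer. UV stress might be expected to induce chaperones, but brief, cold exposure and immediate lysis leave no time for appreciable synthesis.

The harder problem is that two processes feed one signal. Attributing it all to one exaggerates that process, unless the control reproduces the other. On crowded sensor chips, certain enzymes seem to release their ligand too readily, probably because departing cleavage products are counted as dissociation.

Likewise, interphase signal combines RNA-linked and free chaperone. With human cells, recovery of free protein itself rises after UV. If fly extracts behave similarly, a separately processed control would make nonbinders look like binders, however reproducibly.

I would therefore label cells with heavy or light amino acids, irradiate one population, and pool equal amounts before extraction, giving both the same carry-over. Enrichment that appeared in separate extractions but vanished on pooling would confirm the suspicion. For surviving candidates, I would immunoblot equal aliquots with and without RNase, alongside a known binder and tubulin. My criterion is a stronger band at normal mass after RNase, with an unchanged band leaving binding unproven.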